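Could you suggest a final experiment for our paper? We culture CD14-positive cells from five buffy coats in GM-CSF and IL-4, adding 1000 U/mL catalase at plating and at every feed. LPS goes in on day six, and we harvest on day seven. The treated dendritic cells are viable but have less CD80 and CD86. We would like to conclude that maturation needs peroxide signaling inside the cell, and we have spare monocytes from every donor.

Your catalase stays in the medium for a whole week, which gives the cells time to adapt. Medium peroxide can fall by about a third while the intracellular oxidant signal rises by more than half, apparently because production increases. Your conclusion could therefore be backwards, although the evidence is limited enough that you should test it directly.

Repeat the cultures, sampling on days one and seven. Measure supernatant H₂O₂ with Amplex UltraRed plus peroxidase, and stain the corresponding cells with CellROX. Subtract each arm's unstained median, then divide treated by untreated for each donor.

Spend most of your cells on six conditions: with and without catalase, each receiving vehicle, DPI or MitoQ. Titrate from 10 µM DPI and 20 nM MitoQ to reduce fluorescence without losing viability. Recovery of CD86 implicates excess intracellular oxidants, whereas mimicry or further suppression supports your original idea.

Include inactivated catalase and a second scavenger, such as glutathione peroxidase. Write "intracellular oxidant signal" in the paper, since these reagents establish neither the species nor its source.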